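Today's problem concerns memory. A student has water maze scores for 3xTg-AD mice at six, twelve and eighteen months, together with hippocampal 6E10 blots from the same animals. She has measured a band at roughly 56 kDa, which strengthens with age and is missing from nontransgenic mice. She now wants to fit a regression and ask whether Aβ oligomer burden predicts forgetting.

Before she fits anything, ask what her predictor measures. These mice also make mutant human tau, and mice with mutant tau but no human APP can show a 6E10 band around 55 kDa. Tau accumulates with age and can impair memory, so she could obtain a beautiful correlation and credit the wrong protein. Her nontransgenic mice cannot reveal this, because they lack both proteins.

She needs a tau-only lane. JNPL3 or rTg4510 supplies the same P301L mutation. She should match age, region and extraction, then probe one duplicate for total human tau and another with secondary alone, since IgG heavy chain runs nearby. A negative control lane reassures her only if it carries at least as much tau as her samples.

If that lane shows the band, her measurement stays out of the regression until identified. She cannot subtract the control, because lines differ in tau expression.

Now, the evidence comes from one P301S line, and binding to tau is only the proposed explanation. She can test it by comparing tau-depleted with mock-depleted lysate.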